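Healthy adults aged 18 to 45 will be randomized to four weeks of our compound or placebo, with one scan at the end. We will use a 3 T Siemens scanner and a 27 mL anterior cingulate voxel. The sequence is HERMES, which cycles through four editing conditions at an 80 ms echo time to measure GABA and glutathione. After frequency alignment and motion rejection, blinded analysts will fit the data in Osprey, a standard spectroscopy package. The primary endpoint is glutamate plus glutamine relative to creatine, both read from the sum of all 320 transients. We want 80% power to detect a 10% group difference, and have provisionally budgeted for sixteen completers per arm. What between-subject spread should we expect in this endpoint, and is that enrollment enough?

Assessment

How much scatter can sixteen per arm tolerate? With a two-sided 5% test, that sample gives 80% power for a difference of about 1.02 standard deviations. A 10% effect therefore requires a between-subject coefficient of variation just under 10%, including both biology and measurement error.

Is thermal noise the obstacle? A 27 mL voxel with 320 transients should give ample signal, and alignment and motion rejection remove much of the instability, so I doubt it. What about the denominator? Creatine is a strong singlet acquired simultaneously, which cancels common scaling errors. Its biological variation adds some spread, but probably little in healthy young adults.

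The numerator concerns me more. At 80 ms, the coupled glutamate and glutamine multiplets have dephased and decayed considerably, and their amplitudes depend on individual relaxation times. The sum also mixes editing conditions. In half the transients, the GABA pulse at 1.9 ppm partly hits their resonances near 2.1 ppm, altering the signal. A matched basis set models this at the nominal frequency, but drift changes the actual perturbation, and alignment afterward cannot undo it. Overlap with other metabolites and the baseline adds fitting variability that averaging will not remove. I would therefore hesitate to assume the tight spread achievable with dedicated short-echo measurements.

What would plausible values imply? If biology contributes 8% and measurement 10 to 15%, adding in quadrature gives roughly 13 to 17%. Those inputs are my judgment, and with one scan each, no baseline removes stable individual differences. At 15%, the standardized effect is 0.67, and sixteen per arm yields only about 45% power. Reaching 80% takes about 37 per arm, or 64 if the spread is 20%.

I would plan on a spread near 15% and budget for 37 completers per arm, with a prespecified blinded variance check partway through to adjust that number. The exact spread is uncertain, but I think sixteen is quite likely to leave the trial underpowered.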